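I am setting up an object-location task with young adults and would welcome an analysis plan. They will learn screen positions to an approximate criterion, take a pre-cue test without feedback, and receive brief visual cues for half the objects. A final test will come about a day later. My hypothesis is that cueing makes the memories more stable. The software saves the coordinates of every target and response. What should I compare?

Compare how far cued and uncued objects move between the two tests. With this procedure, people reproduce their own inaccuracies, and some three quarters of final responses end up closer to the pre-cue response than to the target. Scoring only from the target can therefore obscure stabilization. Taking away pre-cue error won't rescue it, because two responses can be equally wrong in quite different directions.

Start by excluding wild pre-cue guesses and balancing the cued and uncued sets on pre-cue error. For each remaining object, take the horizontal and vertical differences between its two responses, square them, add them and take the square root. That is its drift. Do the same between the final response and the target to get its error. Average both by person and condition, then run paired comparisons.

The two results can differ, as waking visual cues can cut drift without measurably improving accuracy. Nobody has established that drift is generally more sensitive, so the reason to choose it is that your hypothesis concerns stability. Register it as primary, and present error next to it.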